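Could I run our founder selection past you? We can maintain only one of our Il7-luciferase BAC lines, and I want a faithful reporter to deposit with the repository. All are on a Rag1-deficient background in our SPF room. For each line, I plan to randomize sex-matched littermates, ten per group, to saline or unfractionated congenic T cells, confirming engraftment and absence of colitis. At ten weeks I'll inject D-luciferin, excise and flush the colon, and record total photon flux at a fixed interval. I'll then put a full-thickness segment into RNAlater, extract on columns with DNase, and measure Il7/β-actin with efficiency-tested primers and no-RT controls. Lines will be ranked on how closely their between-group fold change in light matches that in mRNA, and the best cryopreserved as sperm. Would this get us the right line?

Let's write down the two quantities we are matching. Total photon flux is roughly light per expressing cell multiplied by the number of those cells in the whole colon. Il7/β-actin is message relative to the average cellular content of one segment. Their fold changes should agree only if the amount and composition of tissue stay about the same between groups.

Restoring T cells to a Rag1-deficient mouse puts that assumption at risk. Lymphocytes populate the mucosa and add β-actin while contributing essentially no Il7. Reconstitution can also change epithelial proliferation and mass (though labs report mixed results on this), and the epithelium is a major source of colonic IL-7. Excluding colitis removes gross inflammation, but not this quieter remodeling. If the whole colon held half as much tissue with unchanged expression per cell, a perfect reporter would give roughly half the light while normalized mRNA barely moved.

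Could we ignore this because every line gets the same treatment? We could not, because we are selecting for closeness to the mRNA value. A shared distortion shifts the target, so a line whose insertion site blunts or exaggerates its response could beat the faithful one.

Several other concerns are already handled. Copy number mostly affects brightness, which drops out of a within-line fold change unless signal approaches background. Excision, flushing and fixed timing limit optical and substrate differences. DNase and primer testing make the PCR credible, although they cannot repair its denominator. Ten weeks also makes any lag between message and enzyme unimportant.

I am confident that the measurements are mismatched and think there is a real risk of choosing the wrong line, though the size of the distortion is uncertain. We should make one change and rank on luciferase mRNA against endogenous Il7 mRNA in the same RNA preparation, using primers that distinguish the two. Tissue amount and β-actin then drop out. With your planned imaging confirming usable light, we would freeze the line whose luciferase-to-Il7 ratio stays most constant across animals and treatments.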